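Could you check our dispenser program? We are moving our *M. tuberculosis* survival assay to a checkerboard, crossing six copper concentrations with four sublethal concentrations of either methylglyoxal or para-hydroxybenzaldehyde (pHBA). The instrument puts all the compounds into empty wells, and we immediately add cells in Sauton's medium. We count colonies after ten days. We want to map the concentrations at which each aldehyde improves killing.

Preloading the wells means that cells always meet aldehyde and copper simultaneously. That suits methylglyoxal, but pHBA appears protective under those conditions and sensitizes when given 24 hours earlier. A concentration grid alone could miss that reversal. Pretreating everything is no solution, because early methylglyoxal can protect.

Program two checkerboards per aldehyde, and seed them all on day −1. Dispense aldehyde into one immediately. On day 0, give both copper and give the second its freshly diluted aldehyde. Include 1.2 mM in the pHBA series, center copper near 30 µM, and keep untreated and single-agent wells on every board.

After ten days at 37°C, plate from undiluted through 10⁻⁶. Using each board's own controls, map I = log10(combination / aldehyde only) − log10(copper only / untreated). Negative regions show sensitization, and positive regions show protection. Interpret only doses where aldehyde alone is harmless and copper-only survivors are countable, treating undetectable counts as bounds.

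Evidence for the protective effects is thin, so confirm the signs in independent runs and label every map with its schedule.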